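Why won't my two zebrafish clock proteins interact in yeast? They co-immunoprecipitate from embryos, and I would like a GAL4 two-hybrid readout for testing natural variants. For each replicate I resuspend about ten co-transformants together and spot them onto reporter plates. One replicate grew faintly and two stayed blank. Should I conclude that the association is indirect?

Each spot comes from a mixture of separate transformants, which need not behave alike. Even with real binding, only 5–20% may activate the reporters. At 5%, about 60% of ten-colony mixtures contain no responder, so your pattern cannot establish indirect association. This behaviour has limited documentation, but you can check for it. Patch 50–100 colonies one by one, with equal numbers for both empty-vector controls, and record blue, growing patches over viable colonies. Call an interaction if that fraction exceeds background in independent transformations, even when most colonies stay blank.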